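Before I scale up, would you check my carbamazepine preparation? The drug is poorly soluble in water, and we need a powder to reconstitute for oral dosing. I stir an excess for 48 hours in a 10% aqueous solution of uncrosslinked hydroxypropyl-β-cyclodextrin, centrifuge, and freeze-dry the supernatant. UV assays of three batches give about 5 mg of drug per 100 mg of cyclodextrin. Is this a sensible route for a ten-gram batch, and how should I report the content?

Yes, keep your aqueous method. It can perform badly when the carrier is an insoluble, crosslinked nanosponge, because little dissolved drug reaches the network and loaded particles are lost in the pellet. That is when soaking in ethanolic drug and collecting the solid is worth trying. Your cyclodextrin is uncrosslinked and dissolved, so the complex stays in the supernatant you keep. Water promotes its formation, and ethanol would tend to weaken it.

Scale up at the same concentrations and temperature. Sample the liquid at two late time points to confirm that dissolved carbamazepine has levelled off. Centrifuge, pass the supernatant through a 0.45 µm filter to remove stray crystals, and freeze-dry the filtrate.

Dissolve a weighed portion completely and assay it against standards containing the same amount of cyclodextrin. Report 100 × drug mass / carrier mass and name the denominator. Your present figure is 5% on that basis, or about 4.8% of total powder. Finally, confirm that the product reconstitutes to a clear solution at the dosing concentration and stays clear for as long as you need it.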